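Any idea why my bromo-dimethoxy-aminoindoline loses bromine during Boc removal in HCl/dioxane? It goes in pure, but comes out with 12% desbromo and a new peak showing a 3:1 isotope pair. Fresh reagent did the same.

The HCl itself is the likely culprit, which is why a fresh bottle changed nothing. Your ring is electron-rich enough, especially once the Boc is off, to protonate at the carbon bearing bromine and release it as an electrophile. That gives the desbromo compound, while the 3:1 pair is almost certainly the chloro analogue. Check that it is 44 below product, and look for a dibromide as further evidence of bromine transfer.

I'd try these on 10 to 20 mg, in this order:

1. Switch to HBr, so any bromine released can go back on. Slowly add acetyl bromide (4 equiv, exothermic) to the substrate in dry methanol at -60 °C, warm to room temperature and evaporate to the hydrobromide once complete. It may not suit your indoline, so check by LCMS.
2. Use 20% TFA in DCM at 0 °C, warming only as needed and checking quenched aliquots every 15 minutes. Omit electron-rich scavengers, which could trap bromine. This eliminates chloride, though some debromination remains possible. Pour into cold bicarbonate as soon as it finishes, since evaporating first concentrates the acid on your product.
3. If desbromo persists, use TMSOTf (3 equiv) and 2,6-lutidine (4 equiv) in DCM from 0 °C to room temperature, followed by methanol and bicarbonate. This avoids strong protic acid.
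4. Failing that, switch to trifluoroacetyl protection, which comes off with potassium carbonate in aqueous methanol.

The chloro analogue will be hard to remove, so remaking the batch is probably quicker than purifying it. Keep the free base cold under nitrogen, because aminoindolines oxidise readily, and choose the hydrobromide or a fumarate over the hydrochloride if you need a salt.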